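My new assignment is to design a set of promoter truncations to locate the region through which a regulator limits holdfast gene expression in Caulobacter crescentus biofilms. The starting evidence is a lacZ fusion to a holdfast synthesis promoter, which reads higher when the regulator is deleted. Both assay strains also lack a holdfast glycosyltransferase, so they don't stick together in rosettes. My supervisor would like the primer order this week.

Before mapping this response, I need to know that holdfast-producing cells have it. Blocking synthesis can change a regulator's effect, and I could spend months dissecting something normal biofilms barely show. There is little precedent, so I'll test it here.

I'll measure the full-length fusion with and without the regulator, in both glycosyltransferase backgrounds, side by side under biofilm conditions. I'll homogenize whole cultures and normalize all of them to protein if rosettes persist. The intact pair's fold change and absolute difference will decide whether those primers are worth ordering.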